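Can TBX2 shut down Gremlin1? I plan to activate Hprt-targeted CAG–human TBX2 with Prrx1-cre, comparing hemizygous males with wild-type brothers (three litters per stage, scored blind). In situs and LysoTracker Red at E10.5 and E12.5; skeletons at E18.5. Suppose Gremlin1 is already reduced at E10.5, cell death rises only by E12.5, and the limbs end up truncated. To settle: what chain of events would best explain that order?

The best explanation is that TBX2 represses Gremlin1, which releases BMP activity and ends outgrowth signalling early, with cell death and truncation following.

Gremlin1 normally antagonizes BMPs and so preserves FGF expression in the apical ectodermal ridge. Its loss by E10.5 should weaken the ridge and run down the SHH–Gremlin1–FGF loop. With less FGF survival signal and more BMP activity, mesenchymal cells die by E12.5, leaving too few progenitors to build the distal skeleton seen at E18.5. Because Gremlin1 falls before LysoTracker staining rises, death of the expressing cells is a poor explanation for its reduction. The order does not tell us whether repression is direct.

Could CAG be supplying more TBX2 than these cells normally contain? It could, which would matter for a claim about the endogenous gene's role. Here the question is whether TBX2 can shut Gremlin1 down, so forced expression is the appropriate test, and general overdose toxicity fits poorly with the delayed death. TBX2 is sufficient to reduce Gremlin1, and the truncation is best read as the downstream consequence.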